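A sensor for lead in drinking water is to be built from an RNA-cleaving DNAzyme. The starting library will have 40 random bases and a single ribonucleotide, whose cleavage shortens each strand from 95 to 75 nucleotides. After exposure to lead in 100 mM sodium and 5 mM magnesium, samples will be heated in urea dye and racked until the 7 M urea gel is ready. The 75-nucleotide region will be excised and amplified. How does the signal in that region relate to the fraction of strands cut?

Start from what reaches that position. Cut strands do. So do some intact guanine-rich strands, which fold within minutes of cooling in salt, presumably as quadruplexes, and remain folded in 7 M urea.

Let c be the fraction cut, and f the fraction of uncut strands that fold and run alongside them. With a label on the long fragment, the band's share of the signal is

B = c + (1 − c)f.

PCR recovers both contributions, so folding strands can take over and raise B each round while c stays near zero. One lane cannot separate the two terms. B measures cleavage only when f is negligible.

Folding needs cations and cooling time, so remove both. Chelate the metals with EDTA, ethanol-precipitate, redissolve in 7 M urea buffer without added salt, heat for five minutes at 90 °C, and load straight onto a waiting gel.

Sample preparation cannot rejoin a cut strand. Therefore, if you split a reaction and this treatment shifts signal back to full length, folding is indicated. Finally, cutting makes two pieces, so label each side differently. Take the pool into sensor development only if both the 75- and 20-nucleotide fragments appear.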